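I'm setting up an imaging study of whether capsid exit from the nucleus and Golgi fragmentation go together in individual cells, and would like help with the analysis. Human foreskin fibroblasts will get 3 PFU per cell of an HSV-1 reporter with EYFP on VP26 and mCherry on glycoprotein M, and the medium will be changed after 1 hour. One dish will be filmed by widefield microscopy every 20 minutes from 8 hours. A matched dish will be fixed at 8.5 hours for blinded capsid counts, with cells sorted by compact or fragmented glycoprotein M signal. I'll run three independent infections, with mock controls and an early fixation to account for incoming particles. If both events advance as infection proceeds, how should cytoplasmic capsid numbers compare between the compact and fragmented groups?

Let's draw a time axis and place each cell along it. At 3 PFU per cell, roughly 95% should be infected, but they receive different numbers of genomes and progress at different speeds. At 8.5 hours we should therefore have a mixture of stages. Cells further along will have exported more capsids and are also more likely to have a fragmented Golgi.

We might worry that tagging both VP26 and glycoprotein M slows assembly. That could shift our timings relative to untagged virus, but both groups carry the same reporter and we are comparing them within one dish. To spoil the comparison, the tags would have to uncouple the events or delay them so much that almost no cells had reached either by fixation. A modest delay is much more likely, and the movie will show whether 8.5 hours catches both classes.

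Next, could the counts mislead us? Incoming particles can outnumber PFU considerably, but they should contribute a broadly similar background to both groups, which our early fixation estimates. Crowded capsids may also merge into single spots, causing undercounting in advanced cells. That would probably narrow the difference, and reversing it would take severe crowding, which is unlikely this early in egress.

So we should expect more cytoplasmic capsids in the fragmented group, with compact cells nearer the incoming background and some overlap between the distributions. We can classify the mCherry images with the capsid channel hidden, count EYFP spots outside the nucleus, and report the difference between groups for each of the three infections. That would show that the events go together in individual cells. Shared progress through infection is enough to produce this association, so it would not show that one causes the other, though the movie can suggest their order to within about 20 minutes.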